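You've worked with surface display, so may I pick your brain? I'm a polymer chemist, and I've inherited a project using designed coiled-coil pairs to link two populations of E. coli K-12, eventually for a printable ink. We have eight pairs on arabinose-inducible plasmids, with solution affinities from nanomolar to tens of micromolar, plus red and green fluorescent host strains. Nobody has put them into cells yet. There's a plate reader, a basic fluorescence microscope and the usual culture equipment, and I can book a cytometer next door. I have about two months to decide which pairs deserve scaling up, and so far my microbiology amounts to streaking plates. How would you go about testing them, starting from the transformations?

I'd screen all eight pairs by settling, then use microscopy to confirm that the clumps contain both colours. First check that each coil is fused to a signal peptide and outer membrane anchor, and that its plasmid is compatible with any fluorescence plasmid.

1. In weeks one and two, transform one partner into red cells and the other into green, plus empty vector into both. Give calcium chloride competent cells about 10 ng DNA, 30 minutes on ice, 45 seconds at 42 °C and an hour's recovery in broth before selective plating. Freeze stocks in 20% glycerol.

2. In week three, optimise induction with a tight pair. Dilute overnight cultures 1:100 into LB with antibiotics, grow to an OD600 of 0.4 and try 0.002, 0.02 and 0.2% arabinose for four hours at 30 °C. Avoid glucose, which represses expression. Choose the lowest dose giving good clumping and healthy growth.

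3. In weeks four and five, adjust cells to an OD600 of 1 in PBS, mix partners equally and leave them standing. Read samples from just below the surface at 0, 1, 3 and 6 hours. Include each strain alone, uninduced mixtures and empty vector partners, and repeat on three days.

4. Image each mixture using cut pipette tips to limit shear. Single-colour clumps suggest homodimerisation. Cytometry is optional, since large aggregates break up or clog it.

5. Use the remaining weeks to test the best three at your ink's cell density, in its matrix and after nozzle extrusion.

If nothing aggregates, check display by antibody staining of intact cells, provided there is a tag. Poor display calls for cooler induction or another anchor, while good display suggests trying a longer spacer. Before dropping a pair that fails to settle, check whether it holds once cells are packed, as they may be in your ink. Pellet the mixture and its controls, roll the tubes gently without decanting or resuspending, and follow the liquid's OD600 for two hours. A slower rise than in the controls suggests cohesion worth testing in the ink.

Choose on specificity, reproducibility and recovery after shear. As with associating polymers, multivalency makes weak stickers effective, so keep the micromolar pairs in contention.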